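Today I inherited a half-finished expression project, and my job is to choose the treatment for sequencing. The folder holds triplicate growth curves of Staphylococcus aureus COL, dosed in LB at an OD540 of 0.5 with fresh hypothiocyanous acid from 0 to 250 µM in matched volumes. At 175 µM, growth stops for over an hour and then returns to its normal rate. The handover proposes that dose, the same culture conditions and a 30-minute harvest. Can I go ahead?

I need cells that are stalled but alive when I collect them, so I should first ask whether these curves apply to the cultures I will harvest. Trouble comes when someone chooses supplemented RPMI, assuming that less thiol means more effective oxidant. COL is actually less sensitive there, and even 250 µM may leave its growth unchanged. Our titration was done in LB, however, and the RNA cultures will be in LB too. The curves can be read at face value, and I do not need another medium or a higher dose.

I will use 175 µM as proposed, since 30 minutes falls comfortably inside the pause. I will make and quantify the oxidant on the day, with the enzyme filtered out. Three independent cultures will be split at an OD540 of 0.5, because extra cells would clear the dose faster, and controls will get the same volume of buffer.

The ordinary checks still apply. Colony counts at harvest must be no lower than before dosing, and the reductase transcript merA should rise strongly. If both hold, I will submit the RNA.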